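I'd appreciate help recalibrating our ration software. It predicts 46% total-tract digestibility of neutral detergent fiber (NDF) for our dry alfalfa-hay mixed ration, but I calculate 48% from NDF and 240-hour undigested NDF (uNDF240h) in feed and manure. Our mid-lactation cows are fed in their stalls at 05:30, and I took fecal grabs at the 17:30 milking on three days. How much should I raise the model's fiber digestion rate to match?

Leave the rate alone for now. You sampled twelve hours after feeding, when fecal uNDF240h and the resulting digestibility are typically near their highest. Both tend to be lowest in hours 0–4. Timing can shift the estimate by roughly one to three points, enough to explain your gap, although that range is too uncertain to subtract.

Over three new days, sample at 17:30 and at the following 05:30 delivery, then average the paired digestibilities. Alternatively, sample once daily at 13:30. Confirm against composites collected every three hours, and recalibrate only if the discrepancy remains.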